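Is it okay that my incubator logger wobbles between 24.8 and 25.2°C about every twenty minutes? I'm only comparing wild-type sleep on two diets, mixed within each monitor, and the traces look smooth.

Yes, that's fine. A swing of 0.2°C either way every twenty minutes is normal thermostat cycling, and it is too small and fast to matter for this comparison. The tubes and food damp it further, and because the diets are mixed within each monitor, both groups experience the same conditions.

Carry on as you are, keep the log, and report the temperature as 25 ± 0.2°C.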